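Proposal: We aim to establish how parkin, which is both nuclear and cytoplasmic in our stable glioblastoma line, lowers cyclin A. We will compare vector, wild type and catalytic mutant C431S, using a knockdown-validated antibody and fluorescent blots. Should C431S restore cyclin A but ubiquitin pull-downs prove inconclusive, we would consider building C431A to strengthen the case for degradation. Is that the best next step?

Review: Many readers would question the band's identity, but the knockdown validation covers that. My concern is that both plan and fallback damage the same spot in a protein, without testing what should survive. A protein's activities often depend on common parts, so the defect can be much broader than its label. Yeast geneticists meet this when they delete the adhesin FLO11 to study smooth colonies. Many genes respond, possibly through feedback, although smoothness itself changes few.

Here the overlooked activity is parkin's repression of transcription. If it fails alongside catalysis, cyclin A rebounds, and you could report degradation for an effect that is entirely transcriptional. Agreement between two mutants would only make the error more persuasive.

C431S does impair repression of cyclin mRNAs in these cells, and C431A, though untested, probably would too. I would next separate the activities by location. Attach a nuclear export signal to the N-terminus of wild-type parkin, and verify redistribution by imaging and fractionation. The fusion may express poorly, so titrate wild type down to match. Expect cyclin A mRNA and protein both to recover, while cyclin B protein still falls, indicating an active fusion. Then test repression directly through promoter occupancy and a reporter lacking the binding site.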